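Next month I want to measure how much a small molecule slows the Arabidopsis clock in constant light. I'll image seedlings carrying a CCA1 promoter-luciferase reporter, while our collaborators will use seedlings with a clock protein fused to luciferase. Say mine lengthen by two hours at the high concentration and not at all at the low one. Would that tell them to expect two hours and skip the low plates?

It would tell me how my own line responds. I know from mouse SCN slices that period effects can change size between reporter lines. Inducing constitutive CRY1 adds up to about an hour more in pCry1-Luc than in PER2::Luc, and a dose that does nothing in PER2::Luc works in pCry1-Luc. The reporter might be responsible, but so might expression level or genetic background.

That gives me no size or direction for a gap in plants, only a reason to check. The expensive mistake would be telling our collaborators to skip a concentration that works in their seedlings, because they would never find out.

So I need some of their seed. I'll sow both lines on one batch of medium, treat them from one compound stock with vehicle, low and high concentrations, and image them in the same run. For each line I'll subtract its own vehicle period, then compare those changes, with enough seedlings to resolve a difference that would alter their plan.

The low plates stay in, and I'll send them the effect size measured in their line.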